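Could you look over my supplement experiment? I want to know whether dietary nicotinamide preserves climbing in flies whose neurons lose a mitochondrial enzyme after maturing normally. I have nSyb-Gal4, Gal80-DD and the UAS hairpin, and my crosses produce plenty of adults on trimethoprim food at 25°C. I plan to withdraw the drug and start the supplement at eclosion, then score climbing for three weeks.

Reset the crosses at 18°C on 1 mM trimethoprim, and leave the progeny there through pupation. At 25°C, repression is only partial, so your supplement could fail simply because the neurons were damaged before treatment. Plentiful adults do not exclude this.

At eclosion, transfer to trimethoprim-free food at 25°C, with or without nicotinamide. Proceed if day-1 climbing matches identically reared control-RNAi flies and neuronal mitochondria look nearly normal in larvae and new adults. A dark reporter is insufficient. Few lines have been tested this way, so pilot your hairpin first.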